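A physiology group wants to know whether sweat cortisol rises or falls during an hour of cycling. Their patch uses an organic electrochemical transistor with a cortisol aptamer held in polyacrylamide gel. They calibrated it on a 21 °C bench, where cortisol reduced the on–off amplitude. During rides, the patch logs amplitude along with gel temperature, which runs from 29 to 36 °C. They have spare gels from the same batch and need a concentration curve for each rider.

Those curves depend on the sign and size of the response at skin temperature, which the bench calibration cannot supply.

Start from what the transistor senses. The DNA layer has capacitance C ≈ εA/t, for permittivity ε, area A and thickness t. Binding that compacts the layer raises C, and binding that extends it lowers C. Even neutral cortisol can therefore register in a dilute gel at physiological salt.

The change depends on the aptamer's starting shape, which shifts with temperature. If it already rests in its binding shape, cortisol binds almost silently. On either side of that temperature, the signal may have opposite signs. Multiplying the bound fraction by this signed effect gives R = Rmax(T)·c/(KD(T) + c), where c is free cortisol. Using the wrong Rmax could turn a rise into a fall.

1. Prepare at least three aptamer gels, plus nonspecific DNA controls with matched loading and buffer.
2. Hold them at 21, 25, 29, 32, 35 and 37 °C. At each setting, repeat blanks until the amplitude ΔV₀ is stable.
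3. Add ascending cortisol concentrations, incubating for 15 minutes each. Switch the gate on and off, and record R = ΔV − ΔV₀ with its sign.
4. Where R clearly exceeds the controls, fit Rmax and the apparent KD. Add temperatures around any null or reversal.
5. Confirm that transfer curve shifts agree and that impedance shows capacitance reversing with the signal. At a null, test binding by calorimetry.
6. Convert readings taken at steady temperature using c = KD·R/(Rmax − R), with the blank and parameters for that temperature.

Report readings near a null as undetermined. If the rides cross one, repeat them with a thermostatted patch or an aptamer that keeps its sign.

The refolding explanation is inferred from very few aptamers, and this one may never reverse. The temperature series will settle that.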